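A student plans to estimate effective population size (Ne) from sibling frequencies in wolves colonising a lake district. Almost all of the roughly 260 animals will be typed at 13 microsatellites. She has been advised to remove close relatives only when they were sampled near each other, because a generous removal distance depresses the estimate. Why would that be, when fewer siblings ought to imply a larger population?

**What does a wider distance do?**
In almost fully sampled, expanding wolf populations, going from 10 to 25 km lowers estimated Ne by roughly 40%.

**Why does it fall?**
The cause is unsettled. Wide removal might discard neighbouring breeders, or false sibships arising from few markers might make the estimate shrink with the sample.

**What should she do?**
Oversampled families also bias Ne downward, so she should still remove kin, but only within about one home range. That gives estimates close to demographic Ne. For her wolves, she should use 10 to 15 km between samples.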